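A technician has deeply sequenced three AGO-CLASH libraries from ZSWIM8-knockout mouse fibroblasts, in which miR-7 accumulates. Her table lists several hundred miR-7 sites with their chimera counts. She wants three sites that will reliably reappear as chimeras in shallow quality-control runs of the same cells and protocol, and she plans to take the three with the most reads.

**When do chimera counts mislead?** They can mislead when you seek mammalian triggers of miRNA degradation, which are better shortlisted by conserved pairing and 3′ binding energy. Evidence varies between labs, so check that approach against known triggers.

**Does that concern apply here?** It does not, because she only needs sites that are readily recovered. Counts reflect expression, binding and ligation efficiency, which together determine recovery.

**What should she do?** She should take the three most abundant sites as planned, confirming that each is well represented in all three libraries.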